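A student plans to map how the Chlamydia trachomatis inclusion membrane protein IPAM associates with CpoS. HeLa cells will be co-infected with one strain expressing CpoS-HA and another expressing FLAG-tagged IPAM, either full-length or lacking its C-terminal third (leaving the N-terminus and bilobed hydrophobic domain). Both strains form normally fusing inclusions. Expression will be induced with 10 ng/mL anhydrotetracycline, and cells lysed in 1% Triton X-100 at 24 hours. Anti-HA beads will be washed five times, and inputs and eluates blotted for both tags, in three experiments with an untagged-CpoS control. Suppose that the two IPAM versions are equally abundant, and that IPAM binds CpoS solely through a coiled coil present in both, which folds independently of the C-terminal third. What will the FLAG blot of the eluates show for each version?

The eluate FLAG signal measures IPAM retained on anti-HA beads through lysis and washing. Because the tags come from different strains, association in the cell requires both proteins to be secreted into a shared membrane, which normal inclusion fusion provides.

The deletion could hide binding if it prevented IPAM from reaching that membrane, and equal inputs would not exclude this. However, type III secretion information lies at the N-terminus, and insertion depends on the bilobed hydrophobic domain. Both are retained, along with an independently folding binding site. Delivery would have to fall severely to erase the band, and nothing here makes that likely.

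Conversely, a band could arise without binding if hydrophobic IPAM stuck to beads or travelled in incompletely dissolved membrane. Triton at 1% and five washes should keep this well below a real interaction. With no association, the eluates would show CpoS-HA but only background FLAG, as in the untagged control, which directly measures bead sticking. Any antibody light chain near 25 kDa would also appear in that control.

The FLAG blot should therefore show both IPAM versions in the CpoS-HA eluates, at broadly similar intensity relative to input and recovered bait. The truncated protein will run lower, at roughly two-thirds of the full-length mass, and the untagged-CpoS eluates should contain little or none of either. This would correctly show that the C-terminal third is dispensable for association with CpoS.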